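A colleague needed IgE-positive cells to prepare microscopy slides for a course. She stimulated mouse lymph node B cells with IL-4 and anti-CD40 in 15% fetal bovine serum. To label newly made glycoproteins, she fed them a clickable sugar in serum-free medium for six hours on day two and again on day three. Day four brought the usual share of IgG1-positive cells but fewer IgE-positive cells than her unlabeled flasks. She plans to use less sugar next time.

The sugar has not been shown to be responsible, because the labeled cells also lost their serum. Glucocorticoid activity in serum promotes switching to IgE, and two interruptions of this length are enough to reduce it. IgG1 is largely indifferent, which fits what she saw. Using less sugar could weaken her label without recovering any cells.

She should put 100 ng/mL corticosterone or dexamethasone into the labeling medium on both days, alongside IL-4 and anti-CD40, then wash the cells back into serum medium. This restores the missing signal without adding protein.

To confirm it, she should divide one preparation among uninterrupted serum, mock labeling without serum, and mock labeling with a few steroid doses, all with equal washes and solvent. Before fixation and intracellular staining, one minute in 0.1% trypsin followed by cold serum will remove passively bound IgE. The right dose makes the gain over unsupplemented cells equal the loss caused by withdrawal. If adding sugar still lowers IgE at that dose, she has reason to reduce it.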